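Can using less sample ever give you more signal? It can when you test sheep nasal swabs for mycoplasma. Something in the purified DNA, possibly the sheer quantity of background DNA, holds back PCR, and a tenfold dilution uncovers missed carriers. Whenever you add more sample, you also add more of its inhibitors.

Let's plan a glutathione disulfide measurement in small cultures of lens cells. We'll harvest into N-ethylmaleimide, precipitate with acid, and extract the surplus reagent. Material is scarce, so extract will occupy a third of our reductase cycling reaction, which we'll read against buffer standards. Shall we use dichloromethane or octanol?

We are loading generously to catch a faint signal, and generous loading lets contaminants reach concentrations that stall a reaction. Our extract resembles the undiluted swab DNA, with the reductase as its polymerase and residual solvent as the suspected inhibitor. We could declare disulfide undetectable in cells that contain it. And we have too little to dilute our way out.

In the blood version of this assay, dichloromethane takes away about half the rate, probably by dissolving in the sample. Chloroform and ethyl acetate take more, but octanol only about 5%. I'd expect the same with cells, so use three rounds of octanol, five volumes each, discarding the top layer and skipping evaporation. Process the standards alike. Then test that expectation by spiking a cell extract, where the added disulfide should raise the rate nearly as much as it does in buffer containing the same neutralized acid.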